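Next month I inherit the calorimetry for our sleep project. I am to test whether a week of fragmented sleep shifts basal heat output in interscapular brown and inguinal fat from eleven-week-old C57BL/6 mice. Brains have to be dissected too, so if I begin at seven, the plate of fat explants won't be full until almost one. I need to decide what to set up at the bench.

I'll put each weighed piece straight into DMEM at 37 °C, using the high-glucose kind with GlutaMAX, HEPES and 1% BSA. That keeps basal output largely intact through a morning like mine. Six hours on ice lowers it in both depots, and brown fat ends up near half its fresh value even in BIOPS preservation buffer. It still answers isoproterenol strongly, so I could spoil my main measurement and believe the tissue was fine. I'm reserving the incubator next to the dissection bench and loading the plate by one.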